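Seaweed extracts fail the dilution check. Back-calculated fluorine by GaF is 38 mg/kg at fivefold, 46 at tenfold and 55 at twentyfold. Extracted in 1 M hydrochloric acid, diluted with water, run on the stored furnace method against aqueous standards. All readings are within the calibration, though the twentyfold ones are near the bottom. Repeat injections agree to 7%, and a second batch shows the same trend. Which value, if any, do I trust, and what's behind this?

Trust none of them yet. The results are still rising with dilution, which suggests matrix suppression, so 55 mg/kg is probably closest but may itself be low.

- Seaweed calcium is a good suspect if the stored method vaporizes hot, say near 1600 °C, where it probably takes up fluorine as CaF. If so, recalibrate and repeat the dilutions near 1300 °C, where GaF still forms efficiently and calcium interferes much less.
- Chloride ties up gallium as GaCl. Your dilutions still contain 0.2, 0.1 and 0.05 M hydrochloric acid, though with ample gallium that is unlikely to explain the whole trend. More gallium may help, but avoiding chloride is better.
- The acid may also drive off HF during drying. Neutralize with ammonia and check that the stored method includes a modifier to retain fluoride, such as sodium acetate.
- A blank or intercept error could inflate the twentyfold result, since dilution multiplies it. Check an extraction blank and a low standard.

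The quickest test is to take a fluoride standard in 1 M hydrochloric acid through the same dilutions on the stored method. If it reproduces the trend with a clean blank, the acid is responsible. If not, and the blank is clean, suspect the seaweed's own salts, especially calcium.

For the existing extracts, run standard additions at tenfold and twentyfold, and accept the blank-corrected results if they agree within about 10 to 15%. Failing that, neutralize and use a fluoride electrode with TISAB, which tolerates chloride well.

If chloride is responsible, try dilute nitric acid next time with matched standards, checking that it extracts as much. If you need total fluorine, use alkaline fusion or combustion, as acid extraction can leave some behind.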